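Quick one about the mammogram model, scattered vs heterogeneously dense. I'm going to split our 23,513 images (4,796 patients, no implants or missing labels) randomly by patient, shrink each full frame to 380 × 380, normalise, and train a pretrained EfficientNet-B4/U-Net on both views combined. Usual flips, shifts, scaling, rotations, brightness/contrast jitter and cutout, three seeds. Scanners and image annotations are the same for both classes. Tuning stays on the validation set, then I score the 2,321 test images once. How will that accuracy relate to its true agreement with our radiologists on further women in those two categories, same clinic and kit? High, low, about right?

Let's imagine the test score looks good, yet agreement on new women disappoints, and work backwards. Leakage would do that, but we've split by patient, tuned only on validation data and scored once, so the usual routes are closed.

What could those safeguards miss? With full frames, the network might use labels, background or breast size instead of fibroglandular tissue, and the test set would reward the same shortcut. But scanners and annotations are shared across classes, so they offer little to learn. Breast size does correlate with density, yet to inflate our estimate that relationship would have to weaken in future patients. With the same clinic and kit, we have no reason to expect that.

Could shrinking to 380 × 380, or inconsistent calls on borderline breasts, mislead us? Both may limit agreement, but they limit it equally in the test set and in future women.

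So we should expect the accuracy to be about right as an estimate of per-image agreement with your radiologists in those two categories. Our test images represent roughly 470 women, so sampling uncertainty is roughly two to three percentage points either way, with no particular lean high or low.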